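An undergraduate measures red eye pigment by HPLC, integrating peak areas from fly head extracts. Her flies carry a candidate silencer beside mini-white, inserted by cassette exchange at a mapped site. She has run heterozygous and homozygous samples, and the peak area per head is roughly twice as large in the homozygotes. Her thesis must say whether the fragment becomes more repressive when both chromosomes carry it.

**1. What would be wrong with quickly concluding that two copies simply give twice the signal?**

It could label a working silencer inactive. Mini-white with no added fragment roughly doubles its pigment at some sites but rises much further at others. If her site normally gave a tenfold rise, a doubling would represent fivefold pairing-sensitive silencing. Chromatography cannot remove this ambiguity, because the excess pigment is really in the eyes. How large the excess gets is only thinly documented, so she must measure it. For now, she can report peak areas but no verdict.

**2. What should she measure and calculate?**

Above all, she needs the otherwise identical empty cassette at the same site, in the same orientation. She should extract heterozygotes and homozygotes of each line, using 30 to 50 heads per sample from flies of one age and sex.

Control area divided by test area gives a repression index for each zygosity, with values over 1 meaning repression and values under 1 meaning activation. She then computes:

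Score = (test heterozygote area / test homozygote area) / (control heterozygote area / control homozygote area).

All four uncertainties enter the result. A score clearly over 1 indicates pairing-sensitive silencing, whereas one close to 1 indicates little or none. Her thesis should list all four areas and both indices, since a shift in either zygosity alters the score. Peaks barely above background make it imprecise.

**3. What would justify a broader conclusion?**

To show Polycomb dependence, she should cross both lines into a Polycomb mutant background and look for darkening of the test line alone. Transgene homozygotes are essential, as heterozygotes may stay unchanged.

Generalizing requires several sites with their own empty cassettes, because one negative site does not exclude function. Mutated versions belong at two or more sites where the intact fragment silences strongly, and only recurring effects deserve trust. Random insertions cannot be normalized this way, and no adult eye score establishes function at the native locus.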